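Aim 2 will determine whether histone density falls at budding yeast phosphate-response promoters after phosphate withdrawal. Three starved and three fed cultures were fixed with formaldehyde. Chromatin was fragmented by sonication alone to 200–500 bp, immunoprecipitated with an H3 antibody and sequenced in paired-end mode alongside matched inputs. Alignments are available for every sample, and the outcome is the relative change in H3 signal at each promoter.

We will count all properly paired fragments over each promoter, normalize for library size, and compare H3 enrichment over input between conditions using the replicate cultures. Such profiles can mislead after MNase digestion, because even a light dose cuts fragile nucleosomes to under 140 bp, and those pieces must be profiled and normalized separately. Our chromatin was sheared without nuclease, so that enzymatic loss does not arise and no separate short-fragment track is needed. Reproducible decreases will be reported as relative reductions in promoter H3.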